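Near the 50 kDa mark on a blot of leaf proteins sits a mass of Rubisco. Omit the reducing agent, and antibodies can produce a stray band there, probably on that protein, for unknown reasons. It looks just like a target linked to a partner. Checking a plant that lacks the target can expose the mistake.

Wherever identity is inferred from position, something else at that position can be accepted as the thing sought. Consider a case from brewing.

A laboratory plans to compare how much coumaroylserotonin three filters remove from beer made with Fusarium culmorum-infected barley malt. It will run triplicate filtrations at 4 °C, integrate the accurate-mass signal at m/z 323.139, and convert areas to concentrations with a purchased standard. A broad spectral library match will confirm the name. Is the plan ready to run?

The mass window serves as the position on the blot, and the library match offers the same loose reassurance as a band of believable size. No mechanism connects the cases, but both tests admit impostors. Shift an oxygen from one half of this molecule to the other and its mass is unchanged. The laboratory would overstate coumaroylserotonin and report another compound's removal under that name.

The plan therefore needs revising. In this kind of beer, on the limited evidence available, the feature breaks to give a cinnamoyl fragment at 131.05. Coumaroylserotonin gives 147.04, so the beer compound carries the extra oxygen on its other, amine half. Before filtering anything, fragment the native peak and spike an extract with standard. A separate peak with a different acyl fragment excludes the name. Then monitor 323.1 → 131.05, reporting percentage removal instead of concentrations, and reserve 323.1 → 147.04 for any genuine coumaroylserotonin.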